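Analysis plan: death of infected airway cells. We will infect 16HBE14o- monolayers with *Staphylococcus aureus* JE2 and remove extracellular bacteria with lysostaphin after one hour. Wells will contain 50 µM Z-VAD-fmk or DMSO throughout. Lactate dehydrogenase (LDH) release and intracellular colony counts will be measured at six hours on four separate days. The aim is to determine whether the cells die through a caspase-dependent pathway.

Ordinarily, lower LDH with unchanged counts would be credited to caspases. However, Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like epithelial death. Counts miss this because invasion and early replication do not need the enzyme. It can account for most early lysis, so partial inhibition could matter, although the extent of inhibition inside cells is unknown.

We will therefore do the following:

1. Titrate the drug across 50 µM against purified staphopain A, using a fluorogenic substrate with vehicle, no-enzyme and E-64 controls.
2. Compare drug and DMSO in wild-type, staphopain A-deficient and complemented infections. Protection equals 1 − (drug LDH / DMSO LDH), after subtracting matched uninfected values.
3. Continue sampling until the mutant, which kills later, produces measurable lysis.
4. Infect caspase-knockout cells, and image whether caspase activation precedes rupture in parental cells.

Protection against the mutant will imply another target. Lost protection will fit either direct inhibition or downstream caspases. We will claim caspase dependence only if step 4 supports it.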